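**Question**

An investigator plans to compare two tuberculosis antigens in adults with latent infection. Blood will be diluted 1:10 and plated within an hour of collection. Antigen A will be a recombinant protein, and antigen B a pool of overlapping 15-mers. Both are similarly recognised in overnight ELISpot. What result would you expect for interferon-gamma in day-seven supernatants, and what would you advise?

**Model answer**

Loss of cell viability before culture is the obvious worry, but plating within an hour makes it unlikely.

More important is that two different forms of material must endure a long incubation with active enzymes. Reactions continue throughout such a period, and the more susceptible form is depleted first. Even on ice, mouse blood can lose most of its arginine within hours, probably through enzymatic conversion to ornithine.

Here, blood proteases probably destroy short peptides before they can sustain a proliferating response. That whole protein holds up better is a particular observation about this assay. A may therefore give a clear signal and B little or none, making B seem the poorer antigen. Contaminating endotoxin in A could widen the gap.

Peptide pools that perform well overnight cannot be assumed to perform in week-long whole blood. Both antigens should be supplied as recombinant proteins at 5 µg/mL, with endotoxin below roughly 0.1 EU/mL, or both compared as peptides overnight. Because the evidence is preliminary and differs among labs, the investigator should first test one known antigen in both formats at both times. Sensitised donors who respond to peptides only overnight would suggest an artefact, while unexposed donors who respond to protein would suggest contamination or cross-reactivity.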